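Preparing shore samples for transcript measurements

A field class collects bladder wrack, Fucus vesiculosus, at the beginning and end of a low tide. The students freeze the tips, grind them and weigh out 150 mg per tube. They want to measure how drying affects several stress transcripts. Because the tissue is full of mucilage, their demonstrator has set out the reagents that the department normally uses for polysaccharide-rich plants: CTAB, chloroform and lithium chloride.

Lineage decides whether these reagents suit a seaweed. They serve agar-producing reds poorly, because such algae have fewer interfering compounds and lose RNA during long handling. Rapid guanidine lysis and silica binding give those species several times more RNA, usually in better condition. Wracks belong to the browns, where abundant phenolics and viscous alginate are the likely reason that columns do badly. The demonstrator has therefore chosen well. The class should lyse in CTAB, extract with phenol-free chloroform, precipitate with lithium chloride and remove DNA before measuring transcripts.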